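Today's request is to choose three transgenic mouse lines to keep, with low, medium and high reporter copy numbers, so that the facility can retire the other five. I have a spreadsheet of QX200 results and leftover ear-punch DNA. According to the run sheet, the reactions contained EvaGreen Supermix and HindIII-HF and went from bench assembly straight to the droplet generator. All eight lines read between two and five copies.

I cannot retire lines on this ranking yet. Transgenes often sit in tandem, and HindIII-HF may hardly cut in that mix without warming. A long array travelling in one droplet would pass for a single copy. Support for this is thin and the size of the bias is unknown, so I will check directly.

After confirming that HindIII separates copies and spares both amplicons, I will prepare duplicate 22 µL mixtures with 1× supermix, 5.5 U of enzyme and roughly 140 ng of mouse DNA. They get 15 minutes, one at room temperature and one at 37 °C. My gel will also carry uncut DNA and a conventional buffer digest, whose smear is the one to match.

If only the warmed mixture matches, I will rerun all eight lines with that incubation before droplet generation. If neither matches, I will digest separately and dilute in. Blanks must stay clean, and a predigested sample must agree, because smearing does not prove complete separation. Only then will I rank the lines by twice the transgene-to-reference ratio.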